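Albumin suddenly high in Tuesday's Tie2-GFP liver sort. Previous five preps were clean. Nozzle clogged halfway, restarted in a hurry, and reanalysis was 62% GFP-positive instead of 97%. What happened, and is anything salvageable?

The clog most likely shifted the drop delay or side stream, letting hepatocytes or their debris into your tube. Albumin is so abundant that a little carryover is enough.

- If you changed tubes at the restart, the first should be usable. Compare Alb, Ttr and Cdh5 by qPCR against a clean prep.
- If everything was pooled, exclude it from quantitative comparisons. At 62% purity, dropping hepatocyte genes won't correct it, though the RNA is fine for testing primers.

Your five clean preps may well be enough without a replacement. After any future clog, change tubes, let the stream stabilise, redo the drop delay and reanalyse a small test sort. DNase and filtering just before loading onto a 100 µm nozzle make clogs less likely.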